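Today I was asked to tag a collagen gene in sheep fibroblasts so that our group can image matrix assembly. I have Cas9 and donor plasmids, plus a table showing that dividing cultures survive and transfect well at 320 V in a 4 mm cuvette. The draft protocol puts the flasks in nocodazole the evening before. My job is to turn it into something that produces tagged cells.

A survival table describes cells only in the state in which they were pulsed. Overnight nocodazole leaves mouse fibroblasts so sensitive that their normal voltage kills most, while about a sixth less spares the majority. I cannot assume 320 V is safe here.

I will arrest for 15 hours at 0.7 µg/ml and try 240, 270 and 320 V. Dividing next-day live counts by an equally seeded, arrested, unpulsed control gives me survival. I will adopt whichever voltage produces the most living transfectants.

Since arrest buys little extra knock-in, I also want unarrested cells pulsed at 320 V with 70 µg/ml nocodazole in the cuvette. I will plate those without drug and refresh the medium after 15–18 hours. That route might give severalfold more apparent insertions.

I am extrapolating from one mouse reporter to a native sheep gene, and findings vary among laboratories. A matched DMSO sample will show whether it helps me. After about ten days, I will check the tag by PCR and sequencing at both junctions.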